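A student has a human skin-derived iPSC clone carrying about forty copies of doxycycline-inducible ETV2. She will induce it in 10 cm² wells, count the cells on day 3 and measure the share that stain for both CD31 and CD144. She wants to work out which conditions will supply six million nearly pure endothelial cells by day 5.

The natural first move is to seed thinly in rich medium to maximize growth. However, with E converted and U unconverted cells, purity is P = E/(E + U). Equal growth of both leaves P unchanged, and reaching 95% requires U ≤ E/19.

Medium strongly shifts that ratio. Expect U/E near two in LaSR, a quarter in mTeSR, and a ninth or less in plain DMEM/F12. Added insulin raises it, although insulin cannot explain everything, since mTeSR contains it too. Bare medium might disadvantage unconverted cells, but this is unproven.

It follows that she should induce for three days in DMEM/F12 with nothing except 1 µg/mL doxycycline. Because numbers then decline, she should begin almost confluent, seeding 100,000–300,000 cells/cm² a day earlier.

Growth comes after day 3, on collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2. Day 5 output is roughly four times input, so she needs 1.5 million cells, or one well at 150,000 cells/cm².

Laboratories disagree on the medium effect, so she should measure P in each medium before relying on these ratios.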